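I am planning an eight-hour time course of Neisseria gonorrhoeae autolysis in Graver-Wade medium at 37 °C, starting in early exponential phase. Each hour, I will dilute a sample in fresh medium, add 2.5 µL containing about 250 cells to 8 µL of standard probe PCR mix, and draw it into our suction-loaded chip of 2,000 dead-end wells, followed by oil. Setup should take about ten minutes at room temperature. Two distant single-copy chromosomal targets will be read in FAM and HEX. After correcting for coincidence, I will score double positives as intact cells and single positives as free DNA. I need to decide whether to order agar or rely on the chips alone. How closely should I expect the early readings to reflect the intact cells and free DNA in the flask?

What does a double positive actually tell me? It shows that both targets entered one well together, so it describes the sample at partitioning, after ten minutes of handling.

Could crowding mislead me? At 250/2,000 = 0.125 cells per well, coincidence is readily corrected. Unbroken free chromosomes could mimic cells, although distant targets and pipetting reduce that risk. Diplococci will count once, much as they do on agar.

Will the cells stay intact until they are partitioned? Dilution in fresh medium should be gentle, but the next step leaves only 2.5/(2.5 + 8) ≈ 24% medium. PCR mix is typically alkaline Tris, sometimes with detergent, and gonococci autolyze readily in alkaline buffer when growth stops. Magnesium and room temperature may protect them, but I cannot assume that they do so for ten minutes. Lysis inside a sealed well is harmless, whereas earlier lysis could masquerade as free DNA from the flask.

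Would a little lysis matter? Yes, because gonococci carry several chromosomes. Assuming three per cell, losing just 5% could release 250 × 0.05 × 3 × 2 = 75 separate targets, against 250 × 0.95 ≈ 238 surviving cells. That could swamp the small true signal in early exponential phase. Fragility may also change with culture age, so I could not simply subtract the first reading.

Could the chip reveal this unaided? Not from these samples alone, since DNA released in the flask and in the mix looks identical.

So what would I do? I would order the agar and plate each hourly dilution before it meets PCR mix, as colony counts should approximate intact units early on. I would also run a gently filtered, cell-free portion of an early sample, where markedly fewer single positives than in the whole sample would suggest lysis during setup. I expect early readings to overstate free DNA and, less severely, undercount intact cells. I am moderately confident of that direction, but unsure of the size.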